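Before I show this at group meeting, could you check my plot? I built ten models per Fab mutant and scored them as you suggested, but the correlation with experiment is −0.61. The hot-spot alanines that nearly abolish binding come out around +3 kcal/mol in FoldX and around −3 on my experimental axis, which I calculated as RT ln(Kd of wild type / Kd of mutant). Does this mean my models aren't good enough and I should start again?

There's no need to start again, because your two axes just use opposite sign conventions. FoldX reports mutant minus wild type, so weaker binding is positive, while your formula makes weaker binding negative. Your hot spots at +3 and −3 actually agree.

1. Recalculate the experimental values as ΔΔG = RT ln(Kd of mutant / Kd of wild type), with RT = 0.593 kcal/mol at 25 °C. A tenfold loss of affinity should give +1.36 kcal/mol.
2. Replot, noting on both axes that positive means weaker binding. The correlation will become exactly +0.61, which is a respectable result for FoldX.
3. If any hot-spot mutants bound too weakly for a reliable Kd, mark them as lower limits.

It's also handy to know the correlation without the hot spots, since someone may ask how well you rank the milder mutants.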